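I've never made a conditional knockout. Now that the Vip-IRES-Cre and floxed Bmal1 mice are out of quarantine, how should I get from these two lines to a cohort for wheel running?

Use two crosses, and allow about six months.

- Cross Vip-IRES-Cre to Bmal1 flox/flox and keep Cre-positive, flox/+ pups.
- Breed these to flox/flox. A quarter will be knockouts (Cre/+, flox/flox) and a quarter Cre-negative flox/flox controls.
- For more animals, cross knockouts to flox/flox, giving half of each, though this adds three months.

Keep Cre heterozygous, since the knock-in reduces VIP and homozygosity can alter rhythms. Breed Cre-only controls too. Genotype for Cre and the wild-type, floxed and deleted alleles to catch germline recombination.

Start the second cross with six to eight trios, aiming for 10 to 12 mice per group, balanced by sex. At 8 to 16 weeks old, house singly with wheels for two weeks in 12:12 light:dark, then three in darkness. Confirm BMAL1 loss in VIP neurons by co-staining your first knockouts, since one Cre copy sometimes falls short, though this varies between drivers and labs. If BMAL1 persists, try Bmal1 flox/null mice, leaving Cre only one allele to delete.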